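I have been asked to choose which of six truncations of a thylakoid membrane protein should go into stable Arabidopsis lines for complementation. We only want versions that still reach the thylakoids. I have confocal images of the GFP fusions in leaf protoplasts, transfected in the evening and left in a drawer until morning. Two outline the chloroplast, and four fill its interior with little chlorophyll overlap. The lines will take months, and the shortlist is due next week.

I cannot reject anything for missing the thylakoids after a night in a drawer. Chloroplasts keep importing protein in darkness, but onward delivery can stall, so my four interior constructs might include the best candidates.

Before choosing, I will transfect all six again alongside the full-length protein, each with an inner envelope marker. Each washed sample gets divided between two plates of W5, held for 12 hours at 22 °C, one at the plants' growth light and one dark. Those hours should coincide with the donors' daytime. A soluble stromal marker gets both treatments too.

In about 16 cells per condition, I will correlate GFP with chlorophyll and with the envelope marker. Chlorophyll values near 0.7 suggest thylakoids, while values near zero without envelope overlap suggest stroma.

The dark plates tell me which truncations are released from the envelope. The shortlist comes from those that join chlorophyll in light while the stromal marker stays distinct, since release alone does not guarantee delivery. Actual insertion will still need biochemical confirmation.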